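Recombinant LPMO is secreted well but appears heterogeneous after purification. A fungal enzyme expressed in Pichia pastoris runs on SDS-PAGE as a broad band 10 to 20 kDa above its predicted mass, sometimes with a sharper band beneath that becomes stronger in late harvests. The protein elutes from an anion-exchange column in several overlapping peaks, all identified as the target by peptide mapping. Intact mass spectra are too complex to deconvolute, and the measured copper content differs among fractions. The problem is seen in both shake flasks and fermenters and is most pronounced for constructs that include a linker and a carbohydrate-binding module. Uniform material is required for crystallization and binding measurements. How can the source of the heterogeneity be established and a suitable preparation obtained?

The most likely source is variable O-mannosylation of the serine- and threonine-rich linker, possibly with N-glycans as well. The sharper band that grows in late harvests is probably catalytic domain released by linker proteolysis. Differences in copper may reflect incomplete loading or an incorrectly processed N-terminus, since the first histidine is a copper ligand.

Run early and late material on one gel, untreated and after Endo H, jack bean alpha-mannosidase or both. A shift with Endo H indicates N-glycans, while substantial further sharpening with mannosidase supports O-mannosylation. Phosphorylated mannose can resist trimming and also explain the multiple anion-exchange peaks. Test the lower band by cellulose pull-down, as a fragment lacking a cellulose-binding module should mostly stay in solution. Repeat intact mass analysis after trimming, and search the existing peptide data for N-terminal extensions, truncation and histidine oxidation. An unmethylated histidine is normal in Pichia.

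For crystallization, express the catalytic domain alone, ending it just beyond the predicted fold and retaining all disulfides. Treat it with Endo H under native conditions. If the N-terminus is misprocessed, use the native signal peptide, which usually cleaves more cleanly than the alpha-factor leader.

For binding measurements, keep the full-length protein, because the module contributes much of the affinity. Limit clipping by inducing at 20 to 25 °C near pH 6 with 1% casamino acids, harvesting at 48 to 72 hours and purifying promptly in the cold. Remove fragments by hydrophobic interaction or size-exclusion chromatography. Compare binding before and after any glycan trimming, since linker glycans can affect both affinity and protease resistance.

Finish both preparations with a two- to threefold molar excess of Cu(II) for 30 minutes, followed by size exclusion, then check mass, copper content and activity. Quantify protein by absorbance at 280 nm, which glycans do not affect. If heterogeneity persists, try a shorter linker or periplasmic expression in E. coli.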